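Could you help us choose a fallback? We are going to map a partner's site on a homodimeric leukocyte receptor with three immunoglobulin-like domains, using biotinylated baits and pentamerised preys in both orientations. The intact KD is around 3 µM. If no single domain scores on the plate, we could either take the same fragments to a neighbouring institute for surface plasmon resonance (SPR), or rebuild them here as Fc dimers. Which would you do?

The choice turns on whether a piece that seems inactive outside its parent complex really needs repair. Its failure is a joint property of the piece and the measurement, and rebuilding it assumes that the piece is to blame.

Your domains might lose their native pairing, but Fc fusions need not reproduce it. If those failed too, you could wrongly settle on a multi-domain site, with a perfectly good binder already in the freezer.

I would make the trip. An unmodified domain from a homodimer can bind on an SPR chip about as well as the full ectodomain, despite being negative in both plate orientations. Close packing may permit pairing, and there are no washes to survive, but neither has been shown to be the reason, and recovery isn't guaranteed.

Take all three domains, the ectodomain and a tag-only reference. Capture about 150 response units of reference, and multiply that by construct mass over reference mass to set each other target. Inject monomeric partner, straight from gel filtration, at 0.3 to 30 µM. Specific, saturable binding near 3 µM would identify the main site, without proving that dimerisation is dispensable. Keep the Fc fusions for the event that all three are folded and still negative.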